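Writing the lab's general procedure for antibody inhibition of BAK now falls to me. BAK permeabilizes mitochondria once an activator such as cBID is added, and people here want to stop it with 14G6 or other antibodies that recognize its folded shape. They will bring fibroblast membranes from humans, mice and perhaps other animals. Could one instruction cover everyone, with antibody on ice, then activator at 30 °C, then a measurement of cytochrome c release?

That single instruction would mislead the mouse users. With fibroblast membranes, 14G6 blocks human BAK after time on ice, but it takes a 30 °C pre-incubation to block mouse BAK efficiently. Someone could follow my page faithfully, see the human control work, and wrongly conclude that mouse BAK isn't recognized.

I therefore need separate entries. For 14G6, human BAK stays on ice and mouse BAK goes to 30 °C, always before the activator. I'll carry over 0.1 mg/mL for 30 minutes as the starting condition.

I can't predict other animals or antibodies from that pair, so their entry will require both temperatures at equal dose and time. Each temperature needs a species known to be blocked and controls omitting antibody, activator and both. Inhibition gets judged within a temperature.

Leakage from warming alone will mean a gentler or briefer step. Two poor blocks will mean more time, then more antibody, and a binding measurement before anyone writes "non-reactive". I'll tell users to keep ice when both work equally, and to adopt and record the warm step when it clearly wins.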